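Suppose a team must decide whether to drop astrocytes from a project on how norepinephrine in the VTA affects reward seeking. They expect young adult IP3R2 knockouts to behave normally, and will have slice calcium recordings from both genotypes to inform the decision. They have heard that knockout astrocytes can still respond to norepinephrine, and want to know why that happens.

Keep astrocytes under consideration, and check the recordings for residual responses.

**1. Why can a response survive the deletion?**

It draws on stored calcium, probably released by other IP3 receptors. In young adult VTA slices, most knockout somata can sustain a rise around one third as high as wild-type oscillations.

**2. How should the team read its recordings?**

They should first confirm a wild-type response, which not every lab obtains. Its absence calls for a hippocampal positive control and makes silent knockouts uninformative. Next, they should calculate (F − F0)/F0 from the pre-drug baseline and compare height, first-minute area and shape among responding cells. Tallying responders would miss most of the deficit.

**3. Would normal reward seeking exclude astrocytes?**

It would not, because the remaining signal might be enough to support the behavior. That signal is known from bath application, so responses to natural release need checking. The team should retain the astrocyte hypothesis and, after looking for residual activity, try astrocyte-specific α1 receptor knockdown as its first follow-up.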